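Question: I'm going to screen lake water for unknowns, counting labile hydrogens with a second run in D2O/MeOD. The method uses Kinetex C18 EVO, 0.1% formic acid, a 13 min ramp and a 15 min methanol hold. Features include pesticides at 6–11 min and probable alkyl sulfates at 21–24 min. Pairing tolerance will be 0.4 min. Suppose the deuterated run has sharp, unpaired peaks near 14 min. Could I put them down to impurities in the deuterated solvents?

Best answer: Not on that evidence. "Unpaired" only means that nothing matched within a tolerance, and you are applying a tolerance suited to a ramp to compounds that elute after it. Once composition is constant, swapping solvents can displace peaks by minutes. Ramps probably keep such differences small, but the cause hasn't been worked out. A displaced compound then enters the feature table twice, once as lost and once as new.

Here the lost entries would be your sulfates, and the new ones would be the peaks near 14 min. Discarding those as contamination would throw away the very hydrogen counts you want.

Surfactants with one polar end and a long apolar chain can move out of the methanol hold in D2O/MeOD, appearing up to about 10 min earlier and sharper, near where the ramp finishes. For every late feature, widen acquisition and pairing to run from 11 min to beyond its normal time. Look for anions heavier by (n−1) × 1.00628 for n exchangeable hydrogens, which means no change for simple alkyl sulfates. Require corresponding fragments and a consistent shift along the homologous series, and verify with a late standard in both eluents before calling any of these peaks impurities.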